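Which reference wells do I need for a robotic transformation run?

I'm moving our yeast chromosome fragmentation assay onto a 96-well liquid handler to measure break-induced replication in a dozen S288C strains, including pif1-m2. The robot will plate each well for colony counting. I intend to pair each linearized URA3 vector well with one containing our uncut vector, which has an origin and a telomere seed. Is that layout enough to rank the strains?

Put pRS416 in all the reference wells. Your circle can give no transformants in pif1-m2, even though it needs no repair, and that would leave the strain's efficiency undefined. The seed-free URA3 plasmid pRS416 does transform it.

Dispense each strain's competent cells into paired wells with equal amounts of linearized vector or pRS416 (100 ng works), then divide vector colonies by pRS416 colonies.

Don't swap only the mutant's well. Changing controls shifts the efficiencies and could distort your ranking. Leave earlier values out, and program the same pairing for all twelve strains and wild type.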